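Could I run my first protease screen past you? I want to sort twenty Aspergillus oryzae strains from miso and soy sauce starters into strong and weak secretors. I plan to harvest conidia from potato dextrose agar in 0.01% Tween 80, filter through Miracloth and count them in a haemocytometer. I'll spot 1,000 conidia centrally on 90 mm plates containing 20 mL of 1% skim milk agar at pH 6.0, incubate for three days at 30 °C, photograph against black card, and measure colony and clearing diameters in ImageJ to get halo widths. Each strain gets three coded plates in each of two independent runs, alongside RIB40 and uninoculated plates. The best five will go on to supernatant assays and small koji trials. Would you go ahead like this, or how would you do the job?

Picture our thousand conidia landing on the milk agar. They swell, germinate within the first day, and send hyphae outwards, releasing protease as they go. The enzyme diffuses ahead and clears casein, but the colony keeps advancing over the ground just cleared. On day three, our halo width is the gap between two moving fronts.

That matters because their speeds are similar. As a rough estimate, a protein diffuses five to ten millimetres through agar in this time, while an A. oryzae colony can extend fifteen or twenty in radius. A fast spreader could secrete plenty and show almost no rim, while a compact, modest producer shows a wide one. Dividing by colony diameter would still favour slow growers, and RIB40 cannot correct for growth differences among the others. The later assays would expose false winners, but never recover good strains we had already dropped.

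Does anything earlier trouble the fungus? Conidia tolerate dilute Tween well, Miracloth removes hyphal fragments that would get a head start, and fixed agar volume keeps the casein depth even. A pH of 6.0 is reasonable for the neutral proteases and allows some alkaline protease activity. None of that needs fixing. We could restrain spreading with a detergent, but would then be partly ranking detergent tolerance. With only twenty strains, we can afford to measure activity directly, on something closer to the moist grain they will eventually inhabit.

I am fairly confident that halo widths risk misranking these strains, though how badly depends on how much their growth rates differ. I would make one change, replacing the plate screen with miniature solid cultures of all twenty. We inoculate a few grams of sterile, evenly moistened wheat bran with equal conidial counts, grow for about 48 hours at 30 °C, extract in buffer, and measure azocasein digestion at pH 6.0 per gram of starting bran. We keep RIB40, the blanks and both runs, then take the best five into koji trials.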